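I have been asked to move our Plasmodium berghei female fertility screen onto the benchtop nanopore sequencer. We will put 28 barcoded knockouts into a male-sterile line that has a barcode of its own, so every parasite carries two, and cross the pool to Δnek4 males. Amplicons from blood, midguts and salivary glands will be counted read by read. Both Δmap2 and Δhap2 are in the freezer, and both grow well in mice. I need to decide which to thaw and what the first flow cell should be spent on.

I should thaw Δhap2 and spend that flow cell on a pilot cross taken through to glands. For each replicate and stage, I will divide background reads by background plus target reads. Inheritance predicts 50%, and blood will show me this instrument's scatter.

Good growth in mice cannot tell me whether a mutation is neutral after fertilization. Δmap2 tends to hold 50% in blood, then run low and erratic in oocysts and sporozoites, and changing sequencers won't cure that. The evidence is limited, so if my line slips in mosquitoes, I will replace it.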